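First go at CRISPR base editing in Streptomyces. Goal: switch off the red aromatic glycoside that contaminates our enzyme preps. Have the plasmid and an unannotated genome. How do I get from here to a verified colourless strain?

I would put an early stop codon in the ketosynthase or chain length factor of the pigment cluster, most likely a type II PKS. Run the genome FASTA through antiSMASH, which will call the genes for you. Choose the type II cluster with glycosyltransferase and deoxysugar genes nearby, since ketosynthase similarity alone can mislead, and set aside any whiE-like spore pigment cluster. Avoid targeting the glycosyltransferase, which usually leaves a coloured aglycone.

Assuming your plasmid is a cytosine editor such as pCRISPR-cBEST, load the antiSMASH result into CRISPy-web. Pick three unique guides that turn glutamine, tryptophan or arginine codons into stops in the first half of the gene. The target C should sit at positions 4 to 8, counting from the end furthest from the PAM, ideally after a T and not a G.

Clone and sequence each guide, then conjugate from ET12567/pUZ8002, including an empty vector control. Heat shock about 100 million spores at 50 °C for ten minutes, mix with washed donors, and plate on MS agar with 10 mM magnesium chloride. After 16 to 20 hours at 30 °C, overlay with 1 mg apramycin (if that is your marker) and 0.5 mg nalidixic acid per plate. Expect exconjugants within a week.

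Restreak about eight per guide and Sanger sequence a PCR product spanning the site. Mixed peaks call for another round of single colonies, with thiostrepton induction if editing is weak. Cure a temperature-sensitive plasmid by two or three antibiotic-free passages at 37 °C, then resequence apramycin-sensitive colonies.

Finally, grow two independent mutants beside the parent in your production medium. Confirm pigment loss by LC-MS, check enzyme yield, and ideally sequence the keeper's genome for stray edits before banking spores. Allow six to eight weeks.

If clean mutants stay red, revisit the cluster assignment. If no guide edits, delete the gene by homologous recombination with 2 kb flanks, which also rules out reversion.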